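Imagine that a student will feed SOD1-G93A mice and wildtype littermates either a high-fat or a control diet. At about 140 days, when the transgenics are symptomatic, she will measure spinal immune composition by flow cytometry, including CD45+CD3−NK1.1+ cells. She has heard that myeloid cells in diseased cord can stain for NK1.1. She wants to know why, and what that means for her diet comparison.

Question 1. Why do the myeloid cells stain?

The cause has not been settled. They may make NK1.1, since microglia in these mice are reported to upregulate Klrb1c, its gene. They may instead be autofluorescent or bind antibody nonspecifically. The observation itself is firmer. On C57BL/6J at this age, NK1.1-stained microglia and other myeloid cells are more frequent in SOD1-G93A cord than in wildtype, even with Fc block and dead cell exclusion. This is true of one panel and perhaps others, but experience differs from lab to lab, so she must examine her own samples. She can do so without knowing the cause, because no explanation makes these cells NK cells.

Question 2. How should she find out whether her count is affected?

Her planned gate cannot tell her, since it has no myeloid marker. She should add CX3CR1, F4/80, CD11b and either NKp46 or CD49b, and use Fc block and a viability dye. The key step is to trace single, live CD45+CD3−NK1.1+ events back onto CD45, CX3CR1 and F4/80 in all four groups. She should also read NK1.1 separately in CD45-intermediate CX3CR1+ microglia, CD45-high F4/80+ myeloid cells and lymphoid cells. NK1.1 fluorescence-minus-one and matched isotype tubes give the background for each, while spleen supplies a positive control.

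Question 3. When can she say that diet changes NK cells?

If myeloid events are rare in every group's gate, they are not biasing her comparison. If they are plentiful in any group, her first move is to try a recount without them, whether or not they exceed background. She must not simply drop CD11b+ cells, as these include mature NK cells. Nor should she assume that myeloid staining accounts for a difference between diets. She should claim a diet effect on NK cells only if it survives myeloid exclusion and the second marker confirms it.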